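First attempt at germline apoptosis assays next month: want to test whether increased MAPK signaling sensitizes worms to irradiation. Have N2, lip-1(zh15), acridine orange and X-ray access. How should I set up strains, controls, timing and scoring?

I'd compare N2 and lip-1 across a dose series and score 24 hours after irradiation. Whether lip-1 loss raises or lowers germline MAPK signaling is unsettled, so extra corpses alone won't implicate it.

1. Order ced-3(n717), which should have essentially no corpses, cep-1(gk138), which lacks the damage response, and weak mpk-1(ga111ts). Keep everything well fed at 20°C.

2. Pick late L4s and irradiate the next day with 0, 30, 60 and 120 Gy, taking the unirradiated plates along too. Lower doses may reveal sensitization best.

3. About 22 hours later, add 0.5 mL of 50 µg/mL acridine orange in M9 to each seeded 6 cm plate, since worms must eat the dye. Leave for an hour in the dark, then destain on fresh food for an hour.

4. Mount in levamisole and promptly count corpses near the bend, blind, in one arm of 20 to 25 worms. Stagger the staining so plates don't wait.

5. Run three independent repeats and test the genotype by dose interaction with a negative binomial model. Sensitization means a steeper response, beyond any baseline difference.

6. Compare diphospho-MPK-1 in late pachytene and the bend, where cells die. Prelabel N2 and lip-1 gonads with different marker antibodies, then stain them together.

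Pilot with N2 at 0 and 120 Gy, expecting a few corpses per untreated arm and a severalfold rise. If staining is patchy, use DIC or CED-1::GFP. If lip-1 is sensitized, check MAPK dependence by looking for suppression in mpk-1(ga111ts); lip-1 beside both singles, or with partial mpk-1 RNAi, since strong knockdown blocks pachytene exit.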